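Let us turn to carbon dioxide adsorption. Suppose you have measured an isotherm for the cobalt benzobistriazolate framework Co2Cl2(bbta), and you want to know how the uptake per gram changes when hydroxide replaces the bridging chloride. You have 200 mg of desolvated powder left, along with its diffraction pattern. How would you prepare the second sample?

Give that powder three 24-hour soaks in 1 M aqueous ammonia at room temperature, using a fresh 200 mL each time. You might reach for KOH, which has precedent, but it can leave significant Co(OH)2 in your product, and that dead weight lowers uptake per gram. Strong base probably pulls cobalt off the linker. Ammonia supplies only about 4 mM hydroxide and replaces it as it reacts. Experience varies between laboratories, so confirm that the chlorine is gone, and then search your diffraction pattern for Co(OH)2.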